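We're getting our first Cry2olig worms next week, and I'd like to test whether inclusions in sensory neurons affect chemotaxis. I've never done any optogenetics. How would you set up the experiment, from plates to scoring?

I'd use a standard population chemotaxis assay, after first working out how quickly the inclusions form and fade. Grow synchronized worms on OP50 at 20°C in the dark and handle them under red light. Cry2olig needs no retinal.

As a starting point, give young adults 470 nm light at about 1 mW/cm², five seconds on and 25 off, for 1, 4 or 24 hours, checking that the agar doesn't warm. Image separate groups at 0, 30 and 60 minutes afterward, avoiding blue excitation. Clusters can dissolve within the length of an assay, so if they fade, keep pulsing during it. If they persist, check at 6, 12, 16 and 24 hours, since even immobile TDP-43::Cry2olig inclusions can dissolve overnight in darkness. Your strain may differ, so assay straight after lights off until you know, and image siblings to confirm that inclusions remain.

Match the cue to your neurons, such as 1:1,000 diacetyl for AWA or 1:200 benzaldehyde for AWC. Wash worms three times and place 100 to 150 in the center of an unseeded 9 cm chemotaxis plate, with 1 µl each of odorant and ethanol on opposite sides, plus 1 µl of 1 M sodium azide at each spot. After an hour, count blind and calculate the index as odorant minus control, divided by total worms.

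Compare lit and dark groups of your strain and wild type, ideally with a Cry2olig-only line, using three plates each on three days. Lit controls matter because worms avoid blue light. Also test crawling speed and a cue sensed by unaffected neurons, so you can separate sensory loss from general sickness.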